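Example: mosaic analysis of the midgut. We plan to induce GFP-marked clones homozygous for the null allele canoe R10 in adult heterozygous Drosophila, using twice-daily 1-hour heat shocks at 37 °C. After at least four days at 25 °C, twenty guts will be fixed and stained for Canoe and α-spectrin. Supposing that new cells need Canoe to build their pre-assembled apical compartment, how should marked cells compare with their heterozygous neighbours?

I first ask whether clonal analysis transfers to this tissue. In imaginal discs, repeated division dilutes the protein inherited from a heterozygous mother cell. In the adult midgut, stem cells divide but enteroblasts do not, so the earliest marked daughters could retain some Canoe. To hide the requirement, enough would have to persist in most marked cells. Four or more days of turnover, further stem-cell divisions and substantial enteroblast growth make that unlikely, especially in multicellular clones. The Canoe stain also lets me check directly.

Could R10 itself retain function? It would need to supply enough working protein to build an apical compartment, and I see no reason to expect that of a null allele. Loss of staining would support this, although it could not exclude a fragment lacking the epitope.

I also note that the compartment is transient and most neighbours are mature enterocytes. Its absence from a small, basal cell means nothing, so I would compare cells of similar size and ploidy.

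Given the supposed requirement, I expect marked cells to lack Canoe and, at the integration stage, to have missing or malformed compartments, without the normal α-spectrin-lined apical cavity. Growing mutant cells should tend to accumulate beneath the epithelium or reach the lumen with an abnormal apical surface. Heterozygous cells at the same stage should form normal compartments and integrate, while established neighbours remain normal. A few early mutant daughters may escape through inherited protein.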